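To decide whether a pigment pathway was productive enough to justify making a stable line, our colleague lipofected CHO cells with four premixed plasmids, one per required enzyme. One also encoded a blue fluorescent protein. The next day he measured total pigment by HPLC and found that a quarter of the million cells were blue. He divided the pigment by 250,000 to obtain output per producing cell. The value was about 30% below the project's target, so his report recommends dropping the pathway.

The recommendation is premature, because the denominator probably includes many cells missing an enzyme. Even with thousands of plasmid copies delivered per cell, only about a third of expressing cells may express all four plasmids.

For a provisional correction, multiply the blue count by c/[c + q(1−c)], where c is the complete share of expressing cells and q is the share of partial cells that are blue. With four similarly behaving plasmids, q lies between 1/4 and 3/4. Taking c as one third gives roughly 100,000–165,000 complete cells. Output per complete cell would then be about 1.5 to 2.5 times his value, enough to meet the target.

That estimate borrows from one cell line and lipid, so he should measure before deciding. More DNA is unlikely to make the cells complete. He needs four distinguishable reporters that avoid any pigment fluorescence, single-plasmid compensation samples, and thresholds from controls each lacking one plasmid. He should sort live singlets positive for all four, verify purity, and compare their pigment output with that of partial and negative cells.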